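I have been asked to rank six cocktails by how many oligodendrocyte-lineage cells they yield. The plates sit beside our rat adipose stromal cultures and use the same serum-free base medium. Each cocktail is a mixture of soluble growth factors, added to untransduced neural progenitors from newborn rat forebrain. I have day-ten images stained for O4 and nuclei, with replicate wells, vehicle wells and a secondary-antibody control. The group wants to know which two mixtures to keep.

Forced Sox10 can induce O4 in adipose stromal cells without fully converting them. In such screens I would wait at least three to four weeks and count branched cells expressing myelin-associated glycoprotein. These plates, however, contain neural progenitors with no transgene, so O4 arises through ordinary differentiation and is a standard lineage marker. Day ten is a reasonable endpoint. I will set the threshold from the secondary-antibody control, calculate 100 × O4-positive cells / intact nuclei, compare replicates with vehicle, and keep the best two mixtures.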